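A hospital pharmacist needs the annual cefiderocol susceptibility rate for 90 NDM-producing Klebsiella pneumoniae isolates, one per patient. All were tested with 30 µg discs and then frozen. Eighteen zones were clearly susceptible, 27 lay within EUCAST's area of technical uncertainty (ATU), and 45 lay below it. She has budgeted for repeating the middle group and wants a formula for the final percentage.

Start with what produces a zone. Cefiderocol enters through iron transporters, so inhibition on agar reflects the medium and disc as well as the organism. When MICs lie near the breakpoint, modest shifts can push susceptible isolates into the ATU or beneath it.

Let a and b be the fractions susceptible by MIC within and below the ATU. Accepting the clearly susceptible zones gives:

Susceptible fraction = (18 + 27a + 45b) / 90.

Retesting only the middle group silently sets b to zero. Yet b can exceed one half, which would hide more than 25 percentage points here. Evidence on its size is limited, so it must be measured locally.

She should therefore test all 72 isolates by microdilution in iron-depleted, cation-adjusted Mueller-Hinton broth (5 × 10⁵ CFU/mL, in air, 35 ± 1°C, 18 ± 2 hours). The endpoint is the first well with faint haze or a button under 1 mm. After checking the current breakpoint, she adds those with MICs ≤2 mg/L to the 18, divides by 90 and states the method. Meanwhile, 20% is only a provisional lower estimate.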